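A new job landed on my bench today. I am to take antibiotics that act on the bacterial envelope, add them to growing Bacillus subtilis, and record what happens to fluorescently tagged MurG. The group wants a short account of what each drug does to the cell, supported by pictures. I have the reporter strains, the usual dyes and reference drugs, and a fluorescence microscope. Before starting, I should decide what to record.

A column marked "clustered or dispersed" would tell me very little. Even valinomycin concentrates MurG, because the protein stays bound while its fluid membrane domains gather into patches. Lipid II binders make big foci as well.

So I need three columns, for large foci, small foci and cytosolic glow. The last two carry the information. Small foci survive valinomycin, though they thin out over time. They disappear with vancomycin, and nisin additionally sends MurG into the cytosol.

I will dose for 50–70% slower growth without lysis, treat around OD600 0.3, and image phase-dense cells at 10 and 30 minutes. Valinomycin gets 300 mM KCl and its own medium control. DiIC12 should show me whether the domains cluster too.

These are qualitative patterns from single drugs, so I must reproduce them myself. My actual conclusions will come from DiSC3(5) together with GFP-MinD for depolarization, and from GFP-MreB overlays 30 seconds apart for wall synthesis. Only unclustered MreB on the membrane counts, and complete overlap means arrest.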